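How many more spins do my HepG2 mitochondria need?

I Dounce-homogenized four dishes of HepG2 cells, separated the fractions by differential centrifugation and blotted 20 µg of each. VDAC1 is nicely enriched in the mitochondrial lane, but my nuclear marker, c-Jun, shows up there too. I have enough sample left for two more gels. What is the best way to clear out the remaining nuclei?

You may have none to clear. In HepG2 cells, c-Jun also resides in mitochondria, as does Jun-D, so its band cannot establish contamination, and extra spins will cost material without removing it.

Blot equal protein from each fraction for histone H3, a structural chromatin protein. It runs near 17 kDa, so keep the dye front on the gel. If H3 is strong in the nuclear lane and absent or barely visible in the mitochondrial lane after a long exposure, your preparation passes the nuclear check. Repeat the low-speed spin only if H3 is clearly present there.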